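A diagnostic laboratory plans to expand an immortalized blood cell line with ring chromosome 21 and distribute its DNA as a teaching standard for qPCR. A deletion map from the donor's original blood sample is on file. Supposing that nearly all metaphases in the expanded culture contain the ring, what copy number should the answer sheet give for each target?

The right answer is the average in the cells that supply the DNA. If N cells together contain T copies of a target, that average is C = T/N.

Using the blood map assumes that C has stayed constant. In ring-bearing iPSCs this assumption can fail, with segments gained or lost while almost every metaphase shows a ring. For this blood line, such change is a possibility to test, and counting rings cannot settle it because it does not measure T.

A copy-number array compares the batch with a reference containing 2N copies in an equivalent number of cells. Its calibrated ratio is T/(2N), or C/2. The log2 ratio is therefore L = log2(C/2), and C = 2 × 2^L. Values of −1, 0 and 0.58 correspond to one, two and about three copies on average.

Array the actual extraction to be distributed, and interpret it alongside the blood map and at least 25–50 banded metaphases. Print the donor's values where they agree. Where they disagree, try assigning values from the batch's own array, or use another verified batch.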